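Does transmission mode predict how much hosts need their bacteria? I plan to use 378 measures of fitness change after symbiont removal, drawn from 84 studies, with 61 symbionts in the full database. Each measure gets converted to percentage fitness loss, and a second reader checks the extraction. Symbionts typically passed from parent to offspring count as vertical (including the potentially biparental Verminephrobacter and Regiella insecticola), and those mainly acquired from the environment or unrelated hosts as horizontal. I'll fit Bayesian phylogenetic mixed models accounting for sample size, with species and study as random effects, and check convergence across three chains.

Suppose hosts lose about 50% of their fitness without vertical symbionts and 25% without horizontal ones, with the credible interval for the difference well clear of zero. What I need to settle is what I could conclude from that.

The obvious reading is that hosts depend more on vertically transmitted bacteria, losing about twice as much fitness without them, after allowing for shared ancestry and repeated measures.

Could counting Verminephrobacter and Regiella as vertical undo that? Biparental inheritance lets symbiont lineages mix, somewhat as horizontal transfer does. However, both still pass from parent to offspring, so they meet the definition, and they are only two of 61 symbionts. The species and study effects limit their influence even if they supply many measures. As a rough illustration, if 30 symbionts were vertical and these two sat 40 points from that group's mean, removing them would shift it by about three points, against a gap of 25. Neither is essential to its host, so including them probably lowers the vertical mean anyway.

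The straightforward conclusion holds. As a comparative association, it leaves open whether inheritance or dependence evolved first, but transmission mode does predict how much hosts need their bacteria, with removal of vertical symbionts costing about 25 percentage points more fitness.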